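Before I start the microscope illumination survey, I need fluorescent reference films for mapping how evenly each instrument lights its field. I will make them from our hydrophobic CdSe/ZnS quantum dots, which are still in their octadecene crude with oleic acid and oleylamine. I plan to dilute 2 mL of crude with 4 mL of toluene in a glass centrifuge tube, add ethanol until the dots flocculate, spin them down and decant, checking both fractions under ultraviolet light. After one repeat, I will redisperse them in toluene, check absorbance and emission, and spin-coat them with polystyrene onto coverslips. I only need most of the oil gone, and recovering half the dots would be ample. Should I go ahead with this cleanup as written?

The quantity eventually recorded is fluorescence at each position in the field, relative to the rest of that field. It depends on illumination, collection efficiency and the film's local brightness. The cleanup therefore matters only if it leaves too few emitting dots or causes a patchy film.

One possible failure is that the dots separate as an oil. Octadecene is known to mix poorly with very polar alcohols, particularly methanol. Here, however, the antisolvent is ethanol and there are two volumes of toluene to help keep the liquid in one phase. A second precipitation should remove most of the oil carried over, which is all that is required.

Another is that ethanol strips surface ligands, dimming the dots or making them clump. That risk grows with repeated washing, whereas this plan uses two rounds and stops adding ethanol at flocculation. The ZnS shell also makes emission less sensitive to surface changes. Uniform dimming would cancel out of a normalized map, and serious aggregation would show as poor redispersion or a scattering baseline in the planned absorbance spectrum.

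Dots could also be poured away with the supernatant. Both fractions are already being inspected under ultraviolet light, so a large loss would be noticed while it could still be recovered. Half the material is ample, and any slight selection for particle size would apply to the whole film without creating a spatial pattern.

Finally, leftover oil or ligand could affect how the dots disperse in polystyrene. Washing reduces the oil, and toluene suits both the capped dots and the polymer. Film uniformity will still depend on the coating step, but further purification would not guarantee it and could encourage clumping by removing more ligand.

None of these possibilities gives a reason to alter a routine precipitation with such modest demands on purity and yield. It is very likely to supply suitable dots, and the cleanup should go ahead as written.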